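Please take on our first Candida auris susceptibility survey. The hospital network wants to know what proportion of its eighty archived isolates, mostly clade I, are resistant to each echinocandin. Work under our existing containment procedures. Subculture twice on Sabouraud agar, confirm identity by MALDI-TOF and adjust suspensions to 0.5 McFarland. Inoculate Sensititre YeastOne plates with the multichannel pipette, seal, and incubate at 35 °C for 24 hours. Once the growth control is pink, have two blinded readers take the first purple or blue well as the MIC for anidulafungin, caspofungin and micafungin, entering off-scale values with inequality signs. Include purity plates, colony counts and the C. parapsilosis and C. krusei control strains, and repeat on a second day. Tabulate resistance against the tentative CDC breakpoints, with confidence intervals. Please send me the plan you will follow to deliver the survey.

Before fixing the plan, I need to consider whether a pink well will mean the same thing for all three drugs.

Sabouraud subculture should not select for echinocandin resistance, and MALDI-TOF is dependable with a library that includes C. auris. Clumping could distort the McFarland reading, but it is less typical of clade I, and colony counts will expose it. Multichannel dispensing should not transfer drug if the tips stay clear of the wells. Sealing limits evaporation, and the growth control guards against reading too early.

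Caspofungin is the concern that survives. Besides inhibiting glucan synthesis, it provokes compensatory chitin production, and susceptible C. auris can keep growing at high concentrations. The indicator reports metabolism, so surviving cells may keep wells pink. Reading the first purple or blue well handles regrowth above a clear endpoint, but not continuous pink that hides the endpoint altogether. Caspofungin's apparent potency is also sensitive to plate plastic and preparation. With a tentative breakpoint of only 2 mg/L, against 4 mg/L for the other two drugs, susceptible isolates could be counted as resistant. Both readers and both days could agree on that error, while the control strains, being different species, remained in range.

I will follow your workflow under existing containment, including the kit's inoculum dilution, controls, blinded readings and repeat, with two additions. First, I will sequence the FKS1 hotspots of every isolate reaching any echinocandin breakpoint, plus a few susceptible comparators. Second, I will report caspofungin results as provisional, separating isolates supported by a resistance mutation or raised anidulafungin or micafungin MICs from those elevated for caspofungin alone. The latter will be labelled unconfirmed, since hotspot sequencing cannot exclude every mechanism. You will receive all MICs and each drug's proportion with confidence intervals, with anidulafungin and micafungin as the main estimates. I am fairly confident that uncorroborated caspofungin readings risk overstating resistance, although I cannot say by how much in this particular collection.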